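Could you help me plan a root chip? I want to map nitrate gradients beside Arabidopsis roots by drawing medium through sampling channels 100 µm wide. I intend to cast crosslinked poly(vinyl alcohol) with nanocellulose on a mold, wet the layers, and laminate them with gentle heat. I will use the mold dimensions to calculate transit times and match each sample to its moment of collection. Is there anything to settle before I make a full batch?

Check the depth after lamination first. In a different composite, poly(vinyl acetate) with cellulose nanocrystals, cast 100 µm channels lose half their depth or more on soaking and bonding, whereas pressing on the mold at 90 °C for one hour preserves them. Your polymer may behave differently. Press half a dried film on its mold, starting with those conditions. Wet and laminate both halves identically, then compare three cross-sections of each with their depths before wetting. Use plain casting if it holds its depth. Otherwise press, and narrow the channels if they still sag.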